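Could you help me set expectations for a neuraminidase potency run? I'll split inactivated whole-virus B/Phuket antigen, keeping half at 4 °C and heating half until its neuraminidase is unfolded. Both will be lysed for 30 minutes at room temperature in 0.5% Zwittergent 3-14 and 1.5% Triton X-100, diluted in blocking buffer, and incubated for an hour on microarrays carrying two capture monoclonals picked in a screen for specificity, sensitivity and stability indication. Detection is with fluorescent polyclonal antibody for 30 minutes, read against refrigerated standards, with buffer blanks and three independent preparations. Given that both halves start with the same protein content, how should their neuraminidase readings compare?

Equal protein content needn't give equal signal, because the array only counts neuraminidase that the monoclonals capture. One concern is that the antibodies might also recognize unfolded protein. The polyclonal probably does, but it can only label what stays on the spot. To make the heated half look potent, the capture antibodies would have to bind it nearly as well as native antigen, and selection for stability indication works directly against that. Nonspecific sticking of aggregates should be small after detergent, blocking and washing, although buffer blanks won't reveal it as well as the background between spots will.

The other concern is that handling could erase the difference, by damaging the cold half or refolding the heated one. Zwittergent 3-14 and Triton X-100 dissolve the envelope and release the membrane anchor, but generally leave the folded head intact over 30 minutes at room temperature. They are also very unlikely to rebuild a heat-denatured, disulfide-rich tetramer. Dilution in blocking buffer lowers the detergent exposure of the printed antibodies, the short incubations add little stress, and the fluorophore sits on the detector, where it cannot alter capture. Inactivation is common to both halves. Any heated material lost to aggregation or tube walls would only lower its reading further.

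Expect the refrigerated half to read near its nominal value against the standards, and the heated half to read far lower on both monoclonals, probably near blank or below the quantification limit. Their residual signals may differ slightly. Dilute both identically, with the cold sample in the linear range, so saturation doesn't compress the difference.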